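One layer of an audio network may best match a brain region in group after group of listeners. Switch from a metric that reweights the network's features to one that doesn't, and another layer can win.

In tinnitus imaging, a significant excess of activity in a small brain nucleus can disappear when a template replaces hand-drawn outlines, although nobody knows why. Both findings look secure because their error estimates never vary something influential.

**Exercise**

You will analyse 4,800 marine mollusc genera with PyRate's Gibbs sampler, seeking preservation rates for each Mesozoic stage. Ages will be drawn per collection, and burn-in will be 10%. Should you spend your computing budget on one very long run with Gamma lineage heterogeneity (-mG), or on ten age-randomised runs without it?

**Solution**

The first option measures uncertainty from inside one analysis, which hides dependence on that analysis. Its samples resemble the participants, and the region where the chain settles resembles the fixed metric or outline. At this scale, Gibbs with -mG can converge falsely, probably through poor mixing: replicates each look stable but give very different preservation rates. One run could mislead confidently in either direction.

Take the second option. With -mG removed, Gibbs almost exactly reproduces the standard Metropolis-Hastings estimates, which you should verify on a smaller dataset. Begin with 10 million iterations and continue until all effective sample sizes pass 200. Report that lineage differences are unmodelled, and pool only after checking that the ten preservation curves agree.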